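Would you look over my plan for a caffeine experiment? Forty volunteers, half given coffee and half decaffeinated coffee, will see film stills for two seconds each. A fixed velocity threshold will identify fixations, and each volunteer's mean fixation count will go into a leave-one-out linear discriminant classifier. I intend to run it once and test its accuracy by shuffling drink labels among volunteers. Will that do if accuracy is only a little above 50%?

Yes. Repeated fitting matters when the features depend on a random start. With three-state hidden Markov models of two-second gaze on film stills, fitted in SMAC with HMM, scaled within condition and reduced to one principal component, the random seed changes whether weak classification is significant.

Your features are counts from a fixed threshold, and your discriminant has no random fitting step either. The same recordings will always give the same accuracy. Run the analysis once, shuffle by volunteer as planned, and report the accuracy with its p value.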